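A vascular physiologist naturally assumes that whatever dilation disappears after capsaicin belonged to the sensory nerves it silences. But capsaicin also suppresses nitric oxide, a dilator made by the vessel lining, so the nerves receive too much credit. Subtraction can't separate two things that one drug has removed.

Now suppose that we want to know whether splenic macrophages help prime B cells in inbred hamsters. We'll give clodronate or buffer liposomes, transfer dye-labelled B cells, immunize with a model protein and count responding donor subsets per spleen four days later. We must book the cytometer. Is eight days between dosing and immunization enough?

Again we're subtracting, so any second casualty will inflate the answer. For nerves, read macrophages, and for nitric oxide, read the overall supply of B cells. In mice, that supply can remain profoundly reduced on exactly this timetable, making every subset appear badly primed. We don't know the cause, laboratories report different outcomes, and hamsters may or may not behave alike.

So you can't rely on the wait. Book enough time to count total B cells in every spleen, and to run unimmunized recipients of both treatments. Report any general loss on its own. If those controls show donor cells dwindling in step with the pool, judge priming by each donor subset divided by total B cells in the same spleen.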